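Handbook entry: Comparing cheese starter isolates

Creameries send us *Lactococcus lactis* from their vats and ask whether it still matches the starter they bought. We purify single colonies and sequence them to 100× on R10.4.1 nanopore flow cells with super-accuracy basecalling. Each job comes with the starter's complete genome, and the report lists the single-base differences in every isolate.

A hasty report can declare different isolates identical, because Clair3's `--haploid_precise` silently discards real SNPs it mislabels as heterozygous.

1. Map reads by default, but validate against Illumina, since assemblies suit some species better.
2. Run both Clair3 and BCFtools, because admitting every heterozygous call adds more errors than it fixes.
3. Pool their sites and recount every isolate, since Clair3's list omits SNPs dropped in all carriers. Assign N unless both strands clearly agree.
4. Keep uniquely mapped, normal-depth repeats, which long reads resolve.
5. Check borderline matches with polished assemblies, since mapping also errs.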